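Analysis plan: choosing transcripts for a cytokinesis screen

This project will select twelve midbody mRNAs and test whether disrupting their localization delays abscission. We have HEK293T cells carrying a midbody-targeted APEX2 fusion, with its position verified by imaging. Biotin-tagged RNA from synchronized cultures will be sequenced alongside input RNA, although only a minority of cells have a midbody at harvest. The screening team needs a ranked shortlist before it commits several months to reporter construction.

Label the discovery samples with 5 mM biotin-aniline, because no ranking procedure can rescue RNA that was never captured. The conventional 0.5 mM would sacrifice scarce signal, whereas 5 mM biotin-phenol would add off-target transcripts that could waste screening slots. Loading will last 30 minutes at 37°C, which should have little effect on viability, and the 1 mM peroxide pulse will last 10 seconds.

Before sequencing, we will compare 0.5 and 5 mM biotin-aniline by RT-qPCR, as the gain for this fusion is unknown. Acceptance of 5 mM requires higher input-normalized recovery of a known midbody RNA, with no decline in its ratio to XIST recovery.

Because the site is open to the cytosol, enrichment will be calculated against identically labeled cytosolic APEX2. A no-peroxide reference alone would let ordinary cytosolic RNAs pass as hits. ROC analysis of known positives and negatives will set the cutoff. Passing transcripts will be ranked by enrichment, and only those confirmed by single-molecule FISH will reach the screening team.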